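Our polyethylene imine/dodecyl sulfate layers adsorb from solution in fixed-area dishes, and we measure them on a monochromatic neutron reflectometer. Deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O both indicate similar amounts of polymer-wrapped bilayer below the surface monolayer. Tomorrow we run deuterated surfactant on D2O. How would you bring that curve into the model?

Each curve comes from a film assembled from different isotopic ingredients, so bilayer coverage can differ even after two contrasts agree. The direction and size are uncertain for your layers. Simulate tomorrow's curve from zero coverage upwards, removing the bilayer's attached polymer too at zero, because it supplies most of the patches' signal. Tie the monolayer, its bound polymer and all thicknesses across curves. Let the deeper surfactant and polymer fractions vary separately for each, zero included, and keep that freedom only if the fit clearly improves. Report zero as no patches resolved.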